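When is trying another method no real second opinion? Biologists classifying closely related lake bacteria can obtain the same wrong genus from several tree methods, because all are fed one faulty alignment of gene sequences. Progress comes from rebuilding that alignment. In general, changing the analysis cannot uncover a defect in its input.

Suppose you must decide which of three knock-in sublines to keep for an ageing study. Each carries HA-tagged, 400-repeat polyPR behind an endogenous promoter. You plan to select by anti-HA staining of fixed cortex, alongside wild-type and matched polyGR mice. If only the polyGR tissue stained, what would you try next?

Switching to anti-PR would change the detector while retaining the input, so any defect there would produce the same answer again.

- The alignment corresponds to fixed cortex.
- The tree methods correspond to the two antibodies.
- The wrong genus corresponds to "no expression", and to three useful sublines being culled.

Long polyPR made at endogenous levels can defeat both stains despite clear polyGR labelling. The cause is uncertain and, unlike an alignment, the section has no established correction.

Change the material instead. Compare transcripts by quantitative RT-PCR of sequence shared by all the knock-ins. Extract unfixed cortex in RIPA with 2% SDS, sonicate, and assay the cleared lysate with a polyPR sandwich immunoassay. Keep sublines that exceed wild-type background. If none does, check assay sensitivity and repeat integrity before culling.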